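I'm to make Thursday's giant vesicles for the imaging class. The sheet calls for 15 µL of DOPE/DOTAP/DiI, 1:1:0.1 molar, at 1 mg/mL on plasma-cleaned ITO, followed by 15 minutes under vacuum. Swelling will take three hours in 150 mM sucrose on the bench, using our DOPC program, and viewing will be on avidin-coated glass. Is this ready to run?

The bench step assumes that the stain merely comes along for the ride. But that 0.1 is almost a twentieth of all the molecules. A guest at that level can rearrange its host, and being above the melting point tells me only that things move. It doesn't tell me that they lie in sheets which can lift away from each other.

Without DiI, these two lipids would be lamellar over any temperature I'm likely to use. With it, they are lamellar at 4 °C, can be joined layer to layer by 20 °C, and are heavily interconnected at 37 °C. Those joins are probably what blocks swelling. Whatever the mechanism, the sheet as written would leave the class with essentially no usable vesicles, and turning up the field would add only a few multivesicular objects that don't sink.

So it isn't ready. I must pick the temperature for the stained mixture's lamellar range, and I'm changing the swelling step to three hours at 3 ± 1 °C. Before Thursday I'll do cold trials at increasing amplitudes above the DOPC setting, scoring vesicles that settle within 30 minutes in matched glucose at 20 °C. If none settle, I'll measure the actual chamber temperature before touching the glass coating.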